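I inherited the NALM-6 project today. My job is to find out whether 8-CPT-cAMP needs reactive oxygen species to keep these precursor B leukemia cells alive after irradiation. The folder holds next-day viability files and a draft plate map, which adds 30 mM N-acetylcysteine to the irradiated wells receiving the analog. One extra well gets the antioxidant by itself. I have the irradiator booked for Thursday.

That extra well could falsely reassure me. The danger is N-acetylcysteine together with 8-CPT-cAMP, which at this dose can kill most cells of this leukemia type even unirradiated, apparently regardless of scavenging. I would mistake that for ROS-dependent protection. I cannot trust a smaller dose or subtract the deaths away, so I will substitute a one-hour pretreatment with 100 μM ascorbate. Before Thursday, I will compare ascorbate plus analog against each alone and vehicle, without radiation. If the pair adds no death at 24 hours, I will proceed and verify that ROS drops.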